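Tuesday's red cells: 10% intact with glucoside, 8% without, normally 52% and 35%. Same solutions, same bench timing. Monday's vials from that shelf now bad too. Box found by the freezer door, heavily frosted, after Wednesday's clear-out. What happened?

Most likely the box warmed during Wednesday's clear-out, either on the bench or beside the open door, and then cooled again. Heavy frost points to time in room air, and the loss of Monday's vials too points to storage. They needn't have thawed, since ice coarsens quickly enough to rupture red cells while a vial still looks frozen, and a large excursion would overwhelm the glucoside.

Ask who moved the box and for how long, and check the temperature log, remembering that it won't record a box left on the bench. The other candidate is a continuing warm spot from a leaking seal or poorly latched door, so clear any ice from the gasket and leave a probe on that shelf overnight.

The quickest test is to thaw comparable vials that stayed at the back or in another freezer. Normal recovery pins it on that box or shelf, while poor recovery throughout this freezer means moving its contents. If you have no spares, freeze a fresh set with the same solutions, split it between two freezers, and look for your usual 52% and 35%.

Repeat both days' runs and record the originals as a suspected storage excursion. Keep the new box low and at the back, with an inverted tube of frozen colored water to reveal any outright thaw.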